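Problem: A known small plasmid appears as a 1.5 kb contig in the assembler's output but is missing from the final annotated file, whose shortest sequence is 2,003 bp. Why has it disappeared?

Most likely, a 2,000 bp minimum contig length was applied between assembly and annotation. A shortest sequence of 2,003 bp strongly suggests that cutoff, which would discard a 1.5 kb plasmid however well it assembled.

To confirm, compare contig lengths in the two files, since names often change during annotation. If everything below 2,000 bp has gone and everything longer remains, it is the filter. Search the commands, configuration and logs for a minimum length setting, such as --mincontiglen in Prokka or --min-contig-length in Bakta, and check any earlier cleanup step. If longer contigs are missing too, look for an additional coverage or contamination filter.

Rerun from that step with a cutoff of 200 to 500 bp, checking the recovered contigs for low-coverage junk. If you cannot change the pipeline, extract the plasmid from the assembler's output, annotate it separately, and add it back with unique sequence and locus identifiers. First BLAST it against the final file to make sure it has not been merged into a longer sequence.

Before annotating, check for identical sequence at the two ends, which assemblers often leave on circular contigs, and trim one copy. Other samples run through the same pipeline may also have lost small plasmids, so check their unfiltered assemblies too.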